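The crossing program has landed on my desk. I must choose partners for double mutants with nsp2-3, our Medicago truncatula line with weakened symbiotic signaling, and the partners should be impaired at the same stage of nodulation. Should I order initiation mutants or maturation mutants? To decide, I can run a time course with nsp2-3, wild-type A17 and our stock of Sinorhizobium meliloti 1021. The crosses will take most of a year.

The natural first move is to run that time course and match partners to the earliest defect. But nsp2-3 starts nodules late with 1021, which would send me toward initiation mutants. With S. medicae WSM419 it has no visible early lag, yet makes often abnormal infection threads and short, mostly white nodules, which would suggest infection or maturation mutants. I would be letting our freezer choose a year's work. A17 wouldn't alert me, since its timing looks the same with both.

So I need twice the seedlings. I'll inoculate both genotypes at five days old with each strain separately, at OD600 0.1. On days 4, 10 and 18, I'll stage roots under the microscope, count precursors and nodules, and tabulate the gap from A17 by strain.

I can't dismiss the lag, because WSM419 might be hiding a true early fault. I'll hold the seed order until the table is done, and if the gap depends on strain, I'll choose both early and later partners.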